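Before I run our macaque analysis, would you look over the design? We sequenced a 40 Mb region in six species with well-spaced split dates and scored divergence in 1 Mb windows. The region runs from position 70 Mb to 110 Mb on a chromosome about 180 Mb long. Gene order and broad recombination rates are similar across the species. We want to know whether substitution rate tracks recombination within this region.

Most people would calculate divergence–recombination covariance across all the windows, and that is right here. Trouble arises when rapidly diverging, highly recombining chromosome ends mask a negative interior relationship. Your windows already lie within the middle half, so keep all forty.

Plot each pair's covariance against split time, resampling shared blocks for uncertainty. A downward slope indicates slower substitution at higher recombination, compatible with purifying selection, and an upward slope indicates faster substitution. Results vary among research groups, so check your slope's interval before claiming either direction.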